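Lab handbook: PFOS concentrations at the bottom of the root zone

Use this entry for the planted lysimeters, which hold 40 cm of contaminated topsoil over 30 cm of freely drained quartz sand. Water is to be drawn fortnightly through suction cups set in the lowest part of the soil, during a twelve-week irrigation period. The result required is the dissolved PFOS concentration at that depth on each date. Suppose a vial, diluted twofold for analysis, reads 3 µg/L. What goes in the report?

The cups sit above the sand, so the water they collect has not entered it. Its concentration needs no correction for storage in the bed.

Sampling position matters because a deep, drained quartz bed retains PFOS from the topsoil over it. The main rise at the bottom drain is months in coming, and early drain samples can make release look much smaller than it is. Projects that rely on the drain must include the bed in their mass balance and compare its lag, at realistic unsaturated flow, with their expected drainage. If that lag is important, they should first try a reduced or omitted bed on a small scale. For water taken from the soil itself, follow the normal routine.

1. Match each cup to its recorded depth and label the bottle accordingly. The result describes pore water at that position, so the depth must travel with the sample.

2. Apply the usual suction at the same point in each irrigation cycle. Consistent collection makes one date comparable with the next.

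3. Discard the water standing in the line, then collect into a clean polypropylene bottle. Water left from the previous visit would blur the time series.

4. Run the routine blanks, labelled internal standard and calibration checks. These cover contamination and analytical performance, as they do for any PFOS water sample.

5. Multiply the vial concentration by the dilution factor to recover the concentration in the original sample. In the example, 3 µg/L multiplied by two gives 6 µg/L.

6. Assign the value to the day of collection, with no time shift or allowance for the sand. Either adjustment would describe a journey this water never made and would introduce an error.

7. Name the quantity as pore-water concentration at the base of the soil, so readers know what was sampled. Enter 6 µg/L and continue with the twelve-week schedule.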